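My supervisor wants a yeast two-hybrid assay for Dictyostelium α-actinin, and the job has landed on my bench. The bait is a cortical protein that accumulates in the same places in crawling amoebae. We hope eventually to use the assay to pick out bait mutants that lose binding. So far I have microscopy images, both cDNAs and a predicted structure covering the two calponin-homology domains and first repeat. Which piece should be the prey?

I need a strong starting signal if I am going to look for losses. My instinct is to keep domains whole, but that also preserves any inhibitor built into them. This architecture resembles β-spectrin, where taking off CH1 can leave binding barely visible until the opening helix of CH2 comes off too.

That makes a start inside CH2 the one I must not skip. I will find the equivalent helix in the model, begin directly after it, and carry on through the linker and first repeat, since a site could span those joins. The evidence for this helix comes from β-spectrins, so in α-actinin it is only a hedge. Alongside it I will clone the same fragment with CH2 complete, plus one with both CH domains.

I will rank all three on 0, 1, 2, 5, 10, 30, 100 and 200 mM 3-aminotriazole and check protein levels. If the trimmed version wins, I still have to exclude a sticky, damaged fold, using a similarly trimmed relative and a few bait substitutions. Whether the contact matters for crawling remains a question for the amoebae.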